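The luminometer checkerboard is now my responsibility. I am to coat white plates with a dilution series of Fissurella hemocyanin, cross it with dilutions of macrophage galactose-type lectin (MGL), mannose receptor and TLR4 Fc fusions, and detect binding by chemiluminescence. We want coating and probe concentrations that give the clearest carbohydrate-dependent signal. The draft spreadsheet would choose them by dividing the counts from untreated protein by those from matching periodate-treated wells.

That denominator bothers me. Oxidizing this hemocyanin increases its MGL binding on plates, while mannose receptor and TLR4 binding decrease. Counting photons changes nothing about what is stuck to the plastic. For MGL, the spreadsheet would return ratios below one and could favor wells where hardly anything binds.

I need to regard the oxidized material as a separate, chemically altered ligand, with a PNGase F digest beside it to show which effects belong to periodate. The digest won't be a true zero either, because some glycan remains.

To keep the protein soluble, I'll dialyze 1 mg against 130 mM glycine, 2.5 mM EDTA, pH 8.6, heat at 60 °C for 15 minutes, cool, and add 2 μl PNGase F for 24 hours at 37 °C. That disrupts the assembly, so a second aliquot gets everything except enzyme. Treated samples then get dialyzed into Tris with 5 mM each of magnesium and calcium chloride, pH 7.2.

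I'll delete the ratio column, choose concentrations by signal over uncoated wells, and run native, oxidized, digested and dissociated-only protein against all three receptors.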